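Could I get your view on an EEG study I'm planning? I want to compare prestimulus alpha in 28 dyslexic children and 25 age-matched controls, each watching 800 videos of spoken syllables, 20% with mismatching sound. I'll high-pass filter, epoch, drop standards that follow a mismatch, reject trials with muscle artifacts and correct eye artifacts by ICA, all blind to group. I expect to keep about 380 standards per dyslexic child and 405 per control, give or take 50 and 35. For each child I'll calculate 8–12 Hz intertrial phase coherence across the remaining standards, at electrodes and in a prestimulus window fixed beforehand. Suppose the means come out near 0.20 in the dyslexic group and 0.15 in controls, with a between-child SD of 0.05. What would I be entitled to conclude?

I first want to check the unequal trial counts, because phase coherence is biased upward when there are fewer trials, and the dyslexic group has fewer. With completely random phases, expected coherence is about 0.89 divided by the square root of the trial count. That gives roughly 0.045 for 380 trials and 0.044 for 405, a gap of only 0.001 to 0.002. At coherences of 0.15 to 0.20, the gap shrinks further, and the stated spread in counts barely changes it. To produce 0.20 from random phases, a child would need to have only about 20 trials. This cannot explain a difference of 0.05, so subsampling to equal counts should change almost nothing.

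Next I wonder what the measure reflects. Both means are well above the random floor, so phase really is aligned to the event. That is reasonable before a stimulus if its timing is predictable or the face moves before the sound. Filtering and wavelets can also spread an evoked response backward, by roughly 100 to 200 ms for typical alpha analyses. This would matter if your window sits close to onset, but nothing you describe suggests that it does, and you can confirm the margin from your settings.

Then I check precision. With an SD of 0.05 and groups of 28 and 25, the standard error of the difference is about 0.014. That gives t near 3.6, p below 0.001 and a 95% interval of roughly 0.02 to 0.08, for a comparison fixed in advance.

I think you would be entitled to conclude that the dyslexic children show higher prestimulus alpha phase coherence than controls in this task, at those electrodes and in that window, by about one standard deviation. That is a sound group difference, although it would not by itself establish better prediction of speech or a cause of dyslexia.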